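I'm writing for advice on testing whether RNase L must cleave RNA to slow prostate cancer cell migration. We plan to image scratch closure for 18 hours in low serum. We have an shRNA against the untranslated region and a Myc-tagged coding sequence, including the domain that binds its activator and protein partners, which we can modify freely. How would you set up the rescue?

You are trying to separate activities housed in one molecule. Whenever they depend on common structure, an edit aimed at one can disable another and inflate the first one's apparent importance. The standard lipid-binding double mutant of the scaffold TKS5 misses endosomes mainly because it also loses a protein partner, yet it makes lipids look indispensable.

For you, cleavage could receive that undeserved credit. Nuclease-dead R667A leaves migration high even when well expressed, possibly through altered partner binding, and alone it would suggest that cutting is required.

Yet the activator-contact mutant Y312A, also inactive, rescues like wild type, so disable the enzyme by both routes. Express each at wild-type levels after knockdown. Don't substitute K240N/K274N for Y312A, since it fails too. The migration evidence rests on one rescuing mutant, so verify inactivity in your cells by assaying ribosomal RNA cleavage after 2-5A transfection. If Y312A rescues without cutting, seek stronger confirmation by testing the nuclease-free fragment 1–335 in knockout cells.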